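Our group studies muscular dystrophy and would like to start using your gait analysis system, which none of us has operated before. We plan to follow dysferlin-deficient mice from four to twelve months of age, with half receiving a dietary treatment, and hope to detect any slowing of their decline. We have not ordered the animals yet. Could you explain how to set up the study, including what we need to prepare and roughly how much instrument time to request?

I would test monthly, using about 15 treated, 15 untreated and 10 wild-type mice. BLA/J mice are convenient because C57BL/6J provides a matched control. A/J mice also lack dysferlin, but can step irregularly even when young, which might mask a decline, so pilot your gait measures before choosing them. Request two days per session, or about 23 days including initial training.

- Arrange a day of operator training, then fix the calibration and detection settings using practice mice.
- Have animals arrive by three months, and give them four or five daily walkway sessions.
- Record baselines before starting the diet, randomise by cage, balance the sexes and use a matched control diet.
- Collect three to five steady runs per mouse, blinded, recording weight and speed because both affect gait.

Dysferlin-deficient mice decline slowly, and gait may barely change by twelve months. Before ordering, check numbers with a power calculation, add muscle histology or MRI, and allow for extending to 15 to 18 months.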